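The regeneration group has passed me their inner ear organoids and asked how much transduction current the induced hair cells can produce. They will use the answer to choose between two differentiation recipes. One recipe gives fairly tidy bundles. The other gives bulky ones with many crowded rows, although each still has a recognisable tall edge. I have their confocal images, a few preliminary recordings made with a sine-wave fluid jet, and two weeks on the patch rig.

Those bulky bundles could lose this comparison unfairly. If they move poorly, some rows may hardly be stimulated, and turning up the jet could split them before I ever see their full current. An excitatory offset at a safe oscillation amplitude is the better thing to try. Its support is slim and comes from immature mouse inner hair cells, so I must establish any benefit in organoids myself.

Each sweep will contain a burst, a steady push toward the tall edge, and a copy of the first burst. I'll begin with five-cycle bursts at 50 Hz and a push lasting 100 ms, resting several seconds between sweeps. On practice cells I'll learn where rows start to part, and try the second burst both during the offset and immediately after it. Then I'll lock the timing for both recipes.

For the real recordings, I'll bring the sine wave up slowly under visual control, stopping at the plateau or my safety limit, whichever comes first. I must resist forcing saturation. From there only the push changes. It starts at about a quarter of the sine wave's peak drive and rises in small increments while the second response keeps growing and the bundle stays intact.

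The key number is the second burst's mean peak-to-peak current divided by the first's. If it exceeds one mainly in bulky bundles, the plain sine wave was probably shortchanging that recipe. A ratio around one with flattened peaks favours saturation, whereas a lower one makes me suspect adaptation, rundown or damage.

Omitting the push will test whether repetition alone explains any gain. If I hold the offset, the negative half-cycle must still shut the channels. I'll end by repeating a weak stimulus and exclude anything recorded after splitting or lasting loss of current.

The group will get both currents, the ratio and each cell's largest reproducible response, with unsaturated values labelled as lower bounds. I won't claim that every row transduces.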